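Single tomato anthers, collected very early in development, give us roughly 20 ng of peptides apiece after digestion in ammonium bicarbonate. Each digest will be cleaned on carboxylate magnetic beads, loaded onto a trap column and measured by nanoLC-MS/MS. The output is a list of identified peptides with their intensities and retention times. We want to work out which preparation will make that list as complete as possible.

A peptide is identified only if it survives handling and elutes as a sharp peak.

Survival probably depends on adsorption. Surfaces take a small amount of peptide, which becomes a noticeable fraction of a nanogram sample, so a carrier should help. It must be present before the bead clean-up (SP2) begins.

Sharp peaks require that leftover carrier be harmless. SDS fails here because its tolerable concentration shrinks with input. Although 5% is manageable at 250 ng, 1% forfeits roughly three quarters of identifications at 10 ng. Dilute polyethylene glycol (PEG) meets both requirements on a trap system and can more than repay the clean-up losses.

Therefore, mix equal parts PEG 200, 400, 600, 3000, 4000 and 8000 to 2% total in water, and add 0.75 µL per 14.25 µL of digest. Bind to 300 µg of beads in 95% acetonitrile, wash twice with acetonitrile and elute twice with 2% acetonitrile.

Reasoning cannot fix the best dose, and evidence is sparse. Test 0, 0.01 and 0.1% against unprocessed clean digest in triplicate, keeping the lowest fully effective level.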